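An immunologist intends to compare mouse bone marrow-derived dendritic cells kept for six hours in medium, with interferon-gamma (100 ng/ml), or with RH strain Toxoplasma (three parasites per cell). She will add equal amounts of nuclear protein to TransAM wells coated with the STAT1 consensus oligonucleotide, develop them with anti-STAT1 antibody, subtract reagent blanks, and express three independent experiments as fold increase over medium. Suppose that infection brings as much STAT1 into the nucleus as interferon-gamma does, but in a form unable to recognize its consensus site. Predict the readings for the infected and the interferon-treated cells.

I need to follow what holds STAT1 in the well. The immobilized oligonucleotide captures it, and the antibody detects only what survives washing. Nuclear abundance alone therefore gives no signal. Interferon-gamma produces phosphorylated dimers that bind this sequence, whereas the STAT1 in infected nuclei, by assumption, cannot.

Could that inactive STAT1 be retained anyway, by sticking to the well or riding on another DNA-bound protein? A reagent blank would not correct for this because it contains no extract. However, such retention would have to approach the efficiency of specific binding to make the two treatments look alike. In blocked, washed wells with a short consensus sequence, I would expect a small background at most. Competition with free wild-type and mutant oligonucleotides could check any unexpected rise.

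I also wonder whether parasite protein could dilute the infected extract, since loading is by total protein. Tachyzoites are much smaller than dendritic cells, so three per cell, even with some carried into the nuclear fraction, should cause only modest dilution. That could nudge a baseline reading downward, but it would not alter the comparison.

I predict that the infected cells will read close to the medium control, at about onefold, while the interferon-treated cells will show a clear increase, probably severalfold, with the exact size depending on the baseline and the activity remaining at six hours. A nuclear STAT1 immunoblot would look similar for the two treatments, but this assay will distinguish them because it measures DNA binding.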